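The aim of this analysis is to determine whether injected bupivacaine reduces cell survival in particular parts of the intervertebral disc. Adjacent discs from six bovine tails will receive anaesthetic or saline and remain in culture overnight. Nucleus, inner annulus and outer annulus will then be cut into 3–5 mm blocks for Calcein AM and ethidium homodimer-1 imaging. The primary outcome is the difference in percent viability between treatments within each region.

The outer annulus is much denser than the nucleus, so the regions will not stain equally well. Its living cells can remain invisible to calcein even in blocks this small, while dead cells take up ethidium. Apparent viability can fall from about nine in ten to a few in a hundred, imitating toxicity or concealing a treatment difference.

All blocks will therefore undergo digestion before staining, using Collagenase P at 1 mg/mL in serum-free, high-glucose DMEM for 1 hour at 37°C. Each session will include freshly dissected and killed tissue from all three regions. Only the fresh tissue can reveal missed live cells.

Data will be accepted when every fresh region exceeds approximately 85% and killed tissue is close to zero. Low fresh values will trigger penetration troubleshooting. Viability, defined as 100 × green/(green + red) over at least three undamaged fields per block, will be compared within tails.

Because evidence that digestion retains dead cells is sparse, red counts will also be compared between digested and undigested killed blocks.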